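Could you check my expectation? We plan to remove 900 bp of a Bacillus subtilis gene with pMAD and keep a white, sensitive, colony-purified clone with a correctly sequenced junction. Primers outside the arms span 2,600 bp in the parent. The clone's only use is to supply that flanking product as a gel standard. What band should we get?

You are judging a deletion from one site, which can't tell you what the rest of the chromosome holds. During pMAD deletion, some clones gain a copy of the target elsewhere, for unknown reasons, even from a single-copy parent. That misleads people whose conclusions need the gene to be gone, so a knockout requires a negative PCR with primers inside the deleted sequence.

Your use, though, depends only on the DNA between the flanking primers. Your clone might carry a distant copy, and that interval would be just as short. Expect 1,700 bp. Pick the clone as planned, amplify with the outside primers and use the product as your standard.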